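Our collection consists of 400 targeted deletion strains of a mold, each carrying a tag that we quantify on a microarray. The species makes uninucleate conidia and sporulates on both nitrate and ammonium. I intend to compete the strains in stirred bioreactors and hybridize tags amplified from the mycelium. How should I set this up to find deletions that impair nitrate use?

Each array signal comes from tagged nuclei, which stay together within hyphae, so chance early growth may swamp fitness differences. Sporulation repackages those nuclei into mixable units. Compete your strains on nitrate agar instead, and amplify tags from the well-mixed new conidia. Run matched ammonium plates to exclude general sporulation defects, and require depletion against both those and the inoculum. Replicate correlations might rise from around 0.1 to around 0.6, but the evidence is narrow and comes from sequencing, so compare replicate arrays in a pilot.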